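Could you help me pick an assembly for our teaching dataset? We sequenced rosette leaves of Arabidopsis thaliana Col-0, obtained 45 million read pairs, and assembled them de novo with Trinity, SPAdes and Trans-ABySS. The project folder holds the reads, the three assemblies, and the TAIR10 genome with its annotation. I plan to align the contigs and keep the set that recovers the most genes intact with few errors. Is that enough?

Yes, go ahead. Trouble arises when no reference exists and one read-based score picks the winner. RSEM-EVAL tends to reward completeness despite duplication and misassembly, while TransRate forgives fragmentation. Labs differ on how often they conflict, so you would then check both rankings and measure full-length recovery and redundancy separately.

You have a well-annotated genome of the same accession, so you can measure quality directly. Apply one minimum contig length, run rnaQUAST with the genome and annotation, and compare gene recovery, duplication and misassemblies. Then choose as you planned.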